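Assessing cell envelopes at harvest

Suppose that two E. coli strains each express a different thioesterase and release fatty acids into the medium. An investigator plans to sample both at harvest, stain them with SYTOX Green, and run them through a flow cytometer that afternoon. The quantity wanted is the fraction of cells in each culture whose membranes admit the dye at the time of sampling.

The right assay depends on the claim to be made. If the claim concerned the ability to grow again, staining would fall short, because in such producers the cells that exclude SYTOX Green can greatly outnumber those that form colonies. One would need plates, followed until their counts stopped increasing, which is said to take about five days for some strains kept at room temperature after a night at 37°C.

Here, however, the quantity of interest is membrane permeability at harvest. The stain measures that directly, and nothing that later appears on agar can alter it.

Dilute each sample in filtered buffer, and use the same dye concentration and staining time throughout. Set the gates with unstained cells, stained healthy cells, and stained cells that have been deliberately permeabilized. Run buffer alone to identify background events. Then divide the number of dye-positive cells by the total number of cell events.

The investigator should take the reading that afternoon and report it as the fraction of permeable cells.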